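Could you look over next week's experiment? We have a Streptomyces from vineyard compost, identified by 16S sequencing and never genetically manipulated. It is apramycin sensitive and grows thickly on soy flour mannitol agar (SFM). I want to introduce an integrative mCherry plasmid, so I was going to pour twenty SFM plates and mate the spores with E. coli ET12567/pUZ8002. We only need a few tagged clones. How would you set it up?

Make half those plates casein starch agar, because an isolate can thrive on SFM yet give no exconjugants there. Per liter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7. Add 10 mM MgCl₂ to both media. On each, also try the methylating donor S17-1, which can yield over tenfold more if your isolate accepts methylated DNA. The evidence is narrow, so let your counts decide. Keep selection plates at least ten days. Restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, then check by PCR, since they may be real exconjugants.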